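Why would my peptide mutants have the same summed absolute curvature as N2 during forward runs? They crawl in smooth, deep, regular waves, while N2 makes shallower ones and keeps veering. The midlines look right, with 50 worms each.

Most likely the sum is giving the same score to two different ways of bending. Total curvature mixes regular undulation with turning, so stronger undulation in the mutants can balance more turning in N2.

To separate them, run PCA on pooled N2 postures, including turns. Reconstruct both strains from those first two components (eigenworms) to get undulation, and take the remainder as turning. Compare summed absolute angles for each mode, checking that undulation shows regular travelling waves in both strains.

Three other explanations are worth checking:

- The mutants may have longer waves as well as deeper ones. For modest bends, curvature scales roughly as amplitude divided by wavelength squared, so a wave about 20% longer can be over 40% taller with similar curvature. Measure amplitude and wavelength separately, both relative to body length.

- N2 may make up the total through head swings, while the mutants bend evenly. Compare curvature at each body position, then repeat the comparison using only straight stretches of track and leaving out the front fifth of the body.

- Processing may be hiding a difference. Small midline jitter inflates absolute curvature, especially in shallow waves, even when overlays look right. Resample to the same number of equally spaced points, normalise curvature by body length and see whether the result changes with moderate smoothing.

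The quickest way to distinguish these is to plot signed curvature against body position and time for a few typical worms of each strain, using the same colour scale. Longer waves give fewer bands along the body, steering gives uneven or lopsided bands, and noise gives speckle.

For the full comparison, I'd use both mode amplitudes, midbody bend amplitude, wavelength and cycle-to-cycle variation in amplitude and period. To capture sustained veering, average signed curvature over the body and one complete cycle, then take its absolute value so opposite turns don't cancel. Keep the worm as your statistical unit, and check that differences hold at similar speeds.

If posture still doesn't separate them, use heading change per body length travelled, from tracks smoothed over one undulation.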